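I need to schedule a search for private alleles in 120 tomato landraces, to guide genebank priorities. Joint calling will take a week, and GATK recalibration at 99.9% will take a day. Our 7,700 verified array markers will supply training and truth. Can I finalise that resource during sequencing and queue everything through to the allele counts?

Finalising it early means choosing exemplars of good measurement before any measurements exist. Knowing that something is there doesn't tell me how clearly we'll see it, and unclear exemplars make for a lax standard.

Markers that map badly in our reads would still have to pass, all but about eight of them, and would probably teach the model to welcome artifacts. False private alleles could then push ordinary landraces up the conservation list.

So the resource has to wait for our own annotations, and I'll book a day between calling and recalibration to hard-filter it. I'll extract the raw marker records, review their distributions and drop anything with QD < 2, FS > 60, MQ < 40 or SOR > 3. Only the survivors will be training and truth when I recalibrate the raw callset, and allele counting goes after that.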